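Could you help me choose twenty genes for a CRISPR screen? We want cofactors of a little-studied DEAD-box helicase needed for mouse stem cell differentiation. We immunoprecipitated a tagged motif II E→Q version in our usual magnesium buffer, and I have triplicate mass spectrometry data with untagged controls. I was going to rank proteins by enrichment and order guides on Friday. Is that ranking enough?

Delay the order, because your screen cannot find cofactors that the pull-down lost. E→Q traps some helicases, but it can also weaken protein contacts despite clamping RNA. You have no wild-type reference to tell which happened.

1. Express full-length wild type. Lyse with 1 mM EDTA replacing magnesium and no added ATP, which may stall release by preventing hydrolysis. Bind for an hour at 4°C and wash three times in that buffer.
2. Alongside, try 5 mM magnesium acetate, both alone and with ATP or AMP-PNP. Carry the mutant and untagged cells through each condition.
3. Compare specific silver-stained bands per unit of bait. Support for EDTA is slim, and it disrupts metal-dependent complexes, so this check matters. Retain the mutant only if it does better.
4. Repeat the proteomics with and without nucleotide, since either condition can lose real cofactors.
5. Rank proteins against matched controls within each condition and draw from both lists. Verify leading candidates by endogenous reciprocal IP and purified-helicase pull-down, then pick your twenty.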